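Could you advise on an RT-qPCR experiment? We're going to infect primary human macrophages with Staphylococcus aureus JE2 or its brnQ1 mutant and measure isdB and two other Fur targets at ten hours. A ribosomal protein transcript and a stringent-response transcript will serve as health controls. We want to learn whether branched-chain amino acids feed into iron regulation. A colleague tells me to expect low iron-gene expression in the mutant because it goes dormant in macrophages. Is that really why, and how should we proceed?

Dormancy is only a possibility. A few percent of these mutant cells survive for weeks and can regrow, but the majority could be either dormant or dying. What is known is that amino acid shortage leaves this strain broadly unable to induce genes in these macrophages by ten hours. Your health controls can match wild type despite that, and RT-qPCR will be as easy to misread as sequencing. Measure responsiveness directly in your infections.

1. Put anhydrotetracycline-inducible Cerulean, which has no connection to iron regulation, into both strains. Confirm that each induces in culture.
2. Infect separate wells for a one-hour and a ten-hour start. At each start, add 300 ng/mL anhydrotetracycline or vehicle for two hours. The late wells matter most because they match your RNA harvest. The early wells show that the reporter can work in the intracellular mutant.
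3. Fix, permeabilize and stain all bacteria with 1 µg/mL BODIPY FL vancomycin for 20 minutes.
4. Image at least ten fields per sample, and divide Cerulean-positive bacteria by all stained bacteria. Only about a tenth of wild-type cells will respond, so judge the mutant against vehicle and wild type at the same time.
5. Plate parallel wells, since dead bacteria are dark too. Stable counts favor dormancy, whereas a decline leaves death open. Expect more than 90% of culturable mutant cells to be gone by 24 hours.

If wild type does not induce, or the mutant fails even at one hour, sort out the assay first. A late response in both strains would justify looking into specific regulation or the local environment. The outcome to expect here is that both respond early and only wild type responds late. In that case, report the low Fur-target transcripts as part of a general induction defect.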